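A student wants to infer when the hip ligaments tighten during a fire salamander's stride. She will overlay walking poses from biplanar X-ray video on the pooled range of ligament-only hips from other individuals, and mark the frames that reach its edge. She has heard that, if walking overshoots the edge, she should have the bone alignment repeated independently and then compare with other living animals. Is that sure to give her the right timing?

**1. Is there a real reason to distrust the simple overlay?**

Yes. In at least one fire salamander, walking hip extension reads about 20° beyond the pooled cadaver limit, even with all three rotations plotted together. An offset between datasets would move the apparent moment of tightening, so crossing the boundary does not establish that a ligament is taut.

**2. Will repeating the alignment certainly remove the gap?**

No. The gap might be a measurement offset, or it might be real motion. The check still comes first. A colleague independently redoes the pelvic registration and any X-ray alignment for the disputed pose and the nearest cadaver pose, using existing scans. An excess that disappears or lies within the repeat error counts against neither the stride nor the limit.

**3. If the gap remains, will living animals settle the timing?**

Not necessarily. Comparing whole strides is worth trying, since it may show whether the pose is typical, but it does not measure tension. She should keep the frames, leave the limit unchanged, and report tightening during extension as unconfirmed.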